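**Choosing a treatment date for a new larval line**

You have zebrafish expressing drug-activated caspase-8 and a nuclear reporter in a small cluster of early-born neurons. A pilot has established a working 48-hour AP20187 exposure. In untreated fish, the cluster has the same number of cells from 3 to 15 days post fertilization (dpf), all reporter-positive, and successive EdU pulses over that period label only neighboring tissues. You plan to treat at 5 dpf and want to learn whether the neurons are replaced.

Go ahead at 5 dpf with your established exposure. A later start is needed when the target tissue is still proliferating rapidly, as the acinar pancreas is until about 7 dpf. There, immature cells probably turn on the transgene after washout, then multiply and obscure replacement from progenitors. Your cluster has a stable count, takes up no EdU and already expresses the reporter throughout. It has no such supply of late-maturing cells, so a delay offers no benefit.

Run the experiment in the ordinary way.

1. Sort healthy carriers and assign siblings to drug or vehicle. Keep density, temperature and feeding the same in both groups.
2. Treat from 5 to 7 dpf at the concentration from your pilot, then rinse thoroughly and move the larvae into fresh medium.
3. Collect both groups 0, 2, 4, 6 and 8 days after washout. Give EdU for the 48 hours before each collection to mark cells made by recent division.
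4. Count intact reporter-positive nuclei, excluding fragments and fluorescent clumps. Divide the treated count by the age-matched control count to obtain the remaining fraction.
5. Assess killing once the debris has cleared. Days 2–4 are a reasonable place to look, but use your time course to confirm this for neurons. Verify the loss with an independent marker of the cell type.
6. Follow the counts after their lowest point. Cells that appear after confirmed loss indicate replacement, and EdU in those cells shows that their precursors copied their DNA during the pulse.

If the cluster stays empty, report that no replacement was detected within eight days. If it refills, report regeneration and its timing. Identifying the population that supplied the new neurons would require a separate experiment with permanent lineage tracing.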